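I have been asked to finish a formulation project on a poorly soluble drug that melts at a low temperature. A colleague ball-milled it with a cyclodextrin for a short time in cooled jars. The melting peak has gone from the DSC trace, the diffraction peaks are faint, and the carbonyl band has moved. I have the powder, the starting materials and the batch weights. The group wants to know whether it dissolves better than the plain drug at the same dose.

To match doses, I need to know how much drug is still there, and the batch weights only tell me what went in. Ball impacts create local heat and shear despite jar cooling, and a fragile drug may lose a large share of its content. A depleted powder can give all three of those encouraging signals, so I will interpret them after an assay.

I will extract several fresh portions for HPLC, with an unmilled mixture to check the extraction. Measured loading is intact drug mass divided by powder mass. Dividing that by nominal loading, allowing for moisture, gives recovery. If it is low, I will extract for longer and assay rinses of the jars and balls before blaming degradation.

Each vessel then gets a powder mass equal to the target dose divided by measured loading. Otherwise, missing drug would look like incomplete dissolution.

This drug may prove robust. If the loss is substantial, though, I will compare spray-drying and freeze-drying by recovery, since extra powder also brings extra cyclodextrin and any breakdown products.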